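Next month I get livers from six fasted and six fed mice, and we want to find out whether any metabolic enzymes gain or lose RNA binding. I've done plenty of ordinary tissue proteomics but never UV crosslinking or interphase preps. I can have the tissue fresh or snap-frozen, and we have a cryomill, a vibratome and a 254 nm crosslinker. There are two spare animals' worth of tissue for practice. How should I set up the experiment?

I'd snap-freeze, cryomill and crosslink the frozen powder, which preserves metabolic state and helps with UV's poor penetration of liver. Fresh vibratome slices (100 to 200 µm) are the fallback, though metabolism drifts during cutting.

Spread powder thinly on metal over dry ice and irradiate uncovered, stirring between pulses. With the spare tissue, try 0, 0.5, 1 and 2 J/cm², choosing the lowest dose giving strong HuR enrichment.

Use about 20 mg per mL of TRIzol and three phase separations. Save some interphase, then digest the rest with RNase, re-extract and collect the organic phase, leaving most glycoproteins behind.

For every mouse, run UV, no-UV and total proteome samples. Test the interaction between feeding state and fraction (UV versus total) in limma, since fasting changes enzyme abundance. Harvest at the same time of day and balance groups across batches.

Treat hits as UV-enriched candidates, because crosslinked complexes can carry free enzymes along, so separate no-UV controls probably underestimate background. Before claiming binding, blot the saved interphase with and without RNase, which should strengthen a binder's normal band. Rehearse on spare tissue, with HuR as positive and β-tubulin as negative control. Unchanged bands leave binding unproven, so try CLIP for those.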